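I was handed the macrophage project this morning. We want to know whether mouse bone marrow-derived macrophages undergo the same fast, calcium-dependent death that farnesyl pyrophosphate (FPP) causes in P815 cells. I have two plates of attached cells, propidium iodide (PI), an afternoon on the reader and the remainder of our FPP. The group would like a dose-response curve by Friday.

My instinct is to use Tyrode's, since the cells need calcium to die. But FPP can precipitate there, however carefully I keep calcium out of the stock, and I could mistake poor delivery for resistance. The lipid should go on first, with calcium held back.

I'll rinse twice with calcium-free PBS, add 80 µL of 0.9% NaCl with 2.5 µg/mL PI, and take a baseline. Then I'll mix in 20 µL of 5× FPP in saline, wait 10 minutes, and bring CaCl₂ to 2 mM. An hour of readings at 30-second intervals, divided by baseline, will give my curves.

P815 cells need around 10 µg/mL this way, several times less than in Tyrode's. Macrophages may differ, so I'll step through 6–30 µg/mL and go higher if necessary. I need FPP-only and calcium-only wells, plus a look for detachment and precipitate.

Other buffer ingredients could explain some of the saving, so a few saline wells will get calcium first. I won't present any of these doses as potency in tissue.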